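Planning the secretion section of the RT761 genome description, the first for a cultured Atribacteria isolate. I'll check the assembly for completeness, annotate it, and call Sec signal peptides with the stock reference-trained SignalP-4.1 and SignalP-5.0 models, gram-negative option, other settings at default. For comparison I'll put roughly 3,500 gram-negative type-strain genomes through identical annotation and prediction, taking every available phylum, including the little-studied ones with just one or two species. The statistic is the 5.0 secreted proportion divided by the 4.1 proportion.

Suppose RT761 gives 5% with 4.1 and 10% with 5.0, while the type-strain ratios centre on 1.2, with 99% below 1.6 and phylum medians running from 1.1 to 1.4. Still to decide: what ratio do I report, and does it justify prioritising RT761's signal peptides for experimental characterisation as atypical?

Let's follow one RT761 protein off the ribosome. Within seconds its N-terminus can be recognised, and within seconds to minutes it is threaded through Sec and cleaved, provided it suits RT761's own machinery. We never measure that moment. We read the encoded precursor, which no wait or transfer alters, and ask whether two programs recognise it. Our ratio therefore measures how differently they treat these sequences.

Could our protein simply be a stranger to both programs? Models trained largely on familiar bacteria might disagree about any unfamiliar lineage. To explain our result, unfamiliarity alone would have to lift the ratio from 1.2 to about 2. But we have included little-studied phyla, whose proteins are also poorly represented or absent in training, and no phylum median exceeds 1.4. Those medians are individually noisy, yet a general effect that large should have pushed several towards 2. Unfamiliarity may contribute a little, but it is an unlikely explanation for the gap.

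Now suppose our protein is cut by signal peptidase II and stays anchored as a lipoprotein. Version 5.0 models that route explicitly, whereas 4.1 does not, so pooling classes could add calls. The type strains get the same treatment, however, and 4.1 already calls many lipoproteins as ordinary signal peptides. RT761 would need an exceptional abundance or an unusual kind of them to double its count. We should state which classes we counted and split the extra calls by class, since that tells us which proteins to test.

So we report 10% divided by 5%, a ratio of 2.0, against a type-strain centre of 1.2, with 99% below 1.6 and phylum medians of 1.1 to 1.4. That does justify prioritising RT761's signal peptides as atypical in prediction. We start with proteins called only by 5.0, testing export and mapping their mature N-termini to learn what the cell actually does with them.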